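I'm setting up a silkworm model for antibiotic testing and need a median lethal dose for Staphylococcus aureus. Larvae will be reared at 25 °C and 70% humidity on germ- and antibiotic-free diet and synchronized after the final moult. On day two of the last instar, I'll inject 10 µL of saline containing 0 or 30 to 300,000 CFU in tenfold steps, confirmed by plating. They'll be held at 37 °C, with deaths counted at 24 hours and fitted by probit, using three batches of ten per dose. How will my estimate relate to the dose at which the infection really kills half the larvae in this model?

My first concern is the move from 25 °C to 37 °C, which is a real stress for silkworms. If heat alone killed 20%, total mortality would reach half when the bacteria had killed only about 38% of the remainder, pulling the estimate down. But I would expect healthy last-instar larvae to tolerate 24 hours with few deaths, and the saline group experiences the same heat and puncture, so any background mortality would be visible and correctable. Warmth may also speed bacterial growth and weaken defences, but that is part of the model being calibrated.

Next I wonder about the tenfold spacing. A steep response might leave only one dose with partial mortality, which would limit precision. Still, thirty larvae per dose across four orders of magnitude should locate the midpoint to within roughly two- to threefold, provided that the doses bracket it, and plating checks the amount actually in the inoculum.

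So I expect the estimate to match this model's true median lethal dose within sampling error, without an important systematic bias. I would fit against log plated CFU, allow for background deaths if any occur, and report it with its confidence interval as the 24-hour value at 37 °C.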